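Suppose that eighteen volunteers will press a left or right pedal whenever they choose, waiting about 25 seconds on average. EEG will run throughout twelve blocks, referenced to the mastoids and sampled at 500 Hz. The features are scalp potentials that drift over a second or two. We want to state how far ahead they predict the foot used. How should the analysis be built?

Notice that a duration is to be inferred from a process with a pace of its own. Wherever that pace contributes to the measure, it can masquerade as the duration sought. Slow-growing yeast add little volume before committing to division, and so appear to commit early even when they wait the normal time.

Here the pace is the drift, and the vulnerable measure is the onset of pedal-aligned decoding. A slow potential resembles its value at the press well beforehand, which would make the decision look early. In simple models, this produces a long rise in accuracy although the signal cannot forecast the choice. The apparent lead reflects relaxation time.

Build the main analysis on past-only windows taken, say, every half second throughout each wait. Label them left, right or nothing within several horizons, and retain natural class frequencies. Report prediction only where held-out log loss improves on a model without EEG.

An aligned curve needs its own null, since label permutation merely confirms that the chosen epochs differ. A reasonable one, though untested on recordings, starts by clustering activity into states and fitting their transition matrix. Simulate it, letting an independent random gate release presses from foot-associated states at the observed rate, and run the same classifier. If the ramp reappears, do not report its onset as a decision time.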